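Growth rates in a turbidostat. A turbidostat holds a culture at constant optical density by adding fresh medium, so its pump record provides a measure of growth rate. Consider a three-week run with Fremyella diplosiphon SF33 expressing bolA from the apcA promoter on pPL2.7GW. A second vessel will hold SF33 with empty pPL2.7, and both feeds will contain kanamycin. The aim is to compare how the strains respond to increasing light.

Each vessel needs its own reservoir. Although a shared feed at 50 µg/ml kanamycin suits the control, the bolA strain tolerates less than a tenth of that and will lyse. The instrument would respond to the loss of cells by pumping less, which is easily misread as inhibition by light.

Prepare the overexpressor's starter, vessel medium and feed at 3.5 µg/ml, its upper limit in liquid culture. Take the starter through several subcultures, since lysis can be delayed. At each transfer, and regularly during the run, centrifuge a sample and inspect the supernatant for blue or pink phycobiliproteins. Verify overexpression by immunoblot against the control.

Strong selection may raise plasmid copy number until BolA becomes lethal, or the construct may weaken kanamycin resistance. Neither account is proven, but the reduced dose sustains growth and overexpression in either case.

It is less certain that this dose excludes cells lacking the plasmid. Inoculate untransformed SF33 at 3.5 µg/ml and, if it grows, include plasmid retention checks in the reactor's sampling schedule.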